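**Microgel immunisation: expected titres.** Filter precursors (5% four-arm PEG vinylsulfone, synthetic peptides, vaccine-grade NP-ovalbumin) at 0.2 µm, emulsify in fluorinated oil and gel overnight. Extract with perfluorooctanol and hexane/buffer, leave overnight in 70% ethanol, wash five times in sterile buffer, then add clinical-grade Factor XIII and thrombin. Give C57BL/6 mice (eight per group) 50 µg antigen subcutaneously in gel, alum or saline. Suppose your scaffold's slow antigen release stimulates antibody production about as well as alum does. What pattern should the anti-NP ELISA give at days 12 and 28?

The gel and alum groups should give similar anti-NP IgG titres, both well above saline, plausibly by tenfold or more. Titres should be clearly detectable at day 12 and sustained or higher at day 28, with IgG1 likely to dominate. Saline should remain low.

Soluble NP-ovalbumin clears quickly and is weakly immunogenic, whereas a depot keeps supplying antigen while germinal centres develop. Day 12 captures the early class-switched response, and day 28 reflects further plasma cell output and affinity maturation.

Endotoxin could mimic this effect only if an adjuvant dose accompanied the gel. Filtration and ethanol do not reliably remove it, but there is little opportunity for that much to enter. The ingredients are synthetic, vaccine-grade or clinical-grade, the precursors are filtered before bacteria could multiply overnight, and five washes dilute soluble residues. Any trace in the antigen is shared by all groups. It is therefore an unlikely explanation for alum-sized titres.

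Compare log titres across the eight mice per group at each time, and read the pattern as adjuvant activity of the scaffold.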